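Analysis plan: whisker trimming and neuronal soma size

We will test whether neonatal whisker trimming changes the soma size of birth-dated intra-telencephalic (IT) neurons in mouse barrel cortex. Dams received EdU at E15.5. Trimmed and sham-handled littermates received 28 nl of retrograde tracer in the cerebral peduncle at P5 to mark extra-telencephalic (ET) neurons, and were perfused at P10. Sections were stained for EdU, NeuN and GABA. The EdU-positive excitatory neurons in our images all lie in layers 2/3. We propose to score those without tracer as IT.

Assigning IT identity from absent tracer goes wrong when a sample contains deep-layer neurons that the injection fails to reach. Small peduncle injections favor E13.5 births and miss the non-callosal E12.5 cohort, which then masquerades as early IT. Such samples need positive labeling from a saturated corpus callosum before pruning. Our cells, however, were born at E15.5 and occupy layers 2/3, where excitatory neurons are IT. The missed population cannot enter this sample, so we will use the proposed scoring without further surgery.

1. We will code the images so that the scorer does not know which pups were trimmed, and select matched levels of the barrel field opposite the treated whisker pad.

2. We will outline layers 2/3 from the NeuN staining and set a single EdU intensity threshold for both groups.

3. We will identify EdU-positive, NeuN-positive, GABA-negative cells, thereby excluding glia and interneurons labeled by the same pulse.

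4. We will score these cells as IT when they lack peduncle tracer. We expect essentially all of them to qualify. Any apparently traced cell will be inspected through its image stack for overlap with a labeled dendrite from layer 5.

5. We will sample IT cells systematically from a random starting point and measure each soma in the optical plane where its area is largest. Somata cut by a section surface will be omitted.

6. We will average soma area within each pup and compare trimmed with sham animals in a linear model that includes litter as a blocking factor. The pup will be the unit of replication.

7. We will report the difference in mean area with its 95% confidence interval, together with the numbers of litters, pups and cells.

Our conclusions will apply to E15.5-born upper-layer IT neurons at P10. They will not extend to deep-layer neurons or to the targets these cells retain in adulthood.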